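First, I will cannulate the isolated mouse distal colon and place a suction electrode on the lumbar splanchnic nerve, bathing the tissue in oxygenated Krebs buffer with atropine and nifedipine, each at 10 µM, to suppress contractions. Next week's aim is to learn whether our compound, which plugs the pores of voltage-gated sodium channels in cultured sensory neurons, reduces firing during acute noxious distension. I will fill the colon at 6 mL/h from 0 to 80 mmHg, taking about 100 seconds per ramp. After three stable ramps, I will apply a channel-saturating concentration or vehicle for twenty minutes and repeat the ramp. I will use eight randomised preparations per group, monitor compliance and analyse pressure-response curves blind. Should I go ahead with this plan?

A colon kept in a bath and repeatedly stretched to 80 mmHg will not stay exactly as it started. Could that alone imitate inhibition? Afferents can adapt, the mucosa can deteriorate and the electrode seal can loosen. However, three stable ramps establish a settled baseline, and the randomised vehicle preparations undergo the same stretches and the same twenty-minute wait. Drift should therefore affect both groups, leaving their difference interpretable.

Could the wall soften, so that equal pressures become different stimuli? Filling at 6 mL/h for about 100 seconds delivers roughly 0.17 mL, and any change in compliance would alter the volume and time needed to reach the endpoint. Atropine and nifedipine suppress the muscle activity that a sodium channel blocker might otherwise change through enteric nerves. Compliance is also being monitored, so a remaining mechanical effect would be visible.

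Might those additives hide the compound's action? They principally block muscarinic receptors and L-type calcium channels, whereas afferent spikes depend on sodium channels. Any modest effect on excitability is present at baseline and in both groups. Nifedipine is light-sensitive, but appreciable loss would show up as returning contractions in the pressure trace, so I do not see a hidden confound there.

Will the compound reach and block the channels in time? With a small-molecule diffusion coefficient in tissue of around 100 square micrometres per second, crossing 200 µm takes a few minutes. Binding could slow that, but twenty minutes at a saturating concentration is reasonable, particularly as many splanchnic endings and axons lie near the outer surface. If block requires channels to open, the long ramp supplies repeated spikes before the highest pressures arrive. Blocking conduction along the axon would also count, since the question is whether firing falls.

I am fairly confident that none of these concerns undermines the comparison. The controlled, blinded design directly tests whether the compound reduces splanchnic firing during acute noxious distension, so go ahead with the plan as it stands.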